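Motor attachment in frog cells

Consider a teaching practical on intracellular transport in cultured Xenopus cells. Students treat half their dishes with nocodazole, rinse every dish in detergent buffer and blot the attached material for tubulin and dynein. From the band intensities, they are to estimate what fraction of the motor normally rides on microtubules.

A quick subtraction could give a negative bound fraction, because it ignores the nuclei left on the dish. Nocodazole can lower retained tubulin while raising dynein, dynactin, BICD2 and LIS1, apparently by sending them to the nuclear envelope, where they resist detergent. The band difference equals gains elsewhere minus microtubule losses, so report it as net redistribution. Verify disassembly with tubulin, and never normalise to dynein. Since the fractionation evidence comes from one human line, check the frog cells for nuclear rim staining, with and without drug, before and after extraction.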